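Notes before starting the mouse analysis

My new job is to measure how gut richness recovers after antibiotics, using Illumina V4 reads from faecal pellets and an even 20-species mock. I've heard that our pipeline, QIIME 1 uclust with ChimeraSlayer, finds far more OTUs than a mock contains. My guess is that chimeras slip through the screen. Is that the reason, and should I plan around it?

Yes, I should plan around it. The inflation is real, and roughly 100 to 175 OTUs can survive a gentle filter. Escaped chimeras probably account for many, but I can't treat that as settled. What I can rely on is that the pipeline is responsible for much of the excess, since denoisers and UPARSE typically leave around a dozen extras or fewer. Uclust overcounts faecal diversity as well, although I can't assume the same factor.

Simply cutting harder would be risky. It can make runs agree better while halving faecal richness and deleting true mock members. I wouldn't know how much of the lost faecal richness was real.

So I'll drop one-read and two-read OTUs, then anything beneath 0.005% of all reads. I'll tick off each mock member, watching Propionibacterium if it's included, as V4 can almost miss it. If the mock is still severalfold over, I'll look for both chimeras and contamination and change to a denoiser.

Next I'll test half and double that cutoff on the mock and coded replicate pellet libraries, going lower if mock members or credible recurring sequences disappear. Unless the pellets support more filtering, I'll build the recovery curves from the mild table and confirm them after rarefying.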